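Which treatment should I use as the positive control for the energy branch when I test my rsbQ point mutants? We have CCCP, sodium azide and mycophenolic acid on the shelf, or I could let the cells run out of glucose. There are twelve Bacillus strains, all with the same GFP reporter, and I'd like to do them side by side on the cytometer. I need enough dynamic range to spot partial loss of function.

Use CCCP, which gives a strong, precisely timed stimulus across twelve strains.

1. Titrate about 10 to 80 µM on wild type, and pick a dose just below the peak response, since too much suppresses GFP synthesis.
2. Treat cultures at an OD600 of about 0.2, sampling at 0, 30 and 60 minutes. Add chloramphenicol to the samples and let GFP mature for an hour.
3. Include solvent controls and ΔrsbQ, and express median induction relative to wild type over three days. A second, lower dose helps expose partial defects.
4. Check that weak mutants still respond to 4% ethanol, which bypasses RsbQ.

Confirm hits by glucose exhaustion, which is more physiological but harder to synchronize. Azide can also limit GFP production. Mycophenolic acid can take hours to induce σB, probably because it acts indirectly by lowering GTP, so this sampling schedule would likely miss its response.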